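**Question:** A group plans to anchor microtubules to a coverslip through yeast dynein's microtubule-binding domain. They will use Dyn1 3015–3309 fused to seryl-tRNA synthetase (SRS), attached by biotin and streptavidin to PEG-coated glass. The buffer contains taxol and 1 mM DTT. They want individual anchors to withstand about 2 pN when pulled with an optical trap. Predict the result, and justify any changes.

**Model answer:** One might fear that the protein will tear off the glass, but biotin and streptavidin easily bear such a load.

The grip at the other end, however, comes from a domain with more than one setting, selected by the offset between two helices. Fusing those helices to another protein imposes an offset, whether or not the designer meant to. The fragment therefore needn't show its parent's full strength.

Which offset results has to be measured. For 3015–3309, it corresponds to the weak 89:82 register, which lets go at about 0.7 pN. The anchors should therefore release well short of the target, and the group might wrongly decide that dynein is unsuitable.

They should move the start by four residues, to give 3019–3309 in the 85:82 register. Alone, this holds only about 1.1 pN, so they must also introduce K3077C and A3250C, cross-link them as a disulfide, and omit the DTT. Detachment should then occur at 2–3 pN, a narrow margin to verify at their own loading rate. Grafting 3097–3220 onto SRS's coiled coil also gives tight binding, but affinity doesn't establish unbinding force, so that alternative would need testing in the same trap.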